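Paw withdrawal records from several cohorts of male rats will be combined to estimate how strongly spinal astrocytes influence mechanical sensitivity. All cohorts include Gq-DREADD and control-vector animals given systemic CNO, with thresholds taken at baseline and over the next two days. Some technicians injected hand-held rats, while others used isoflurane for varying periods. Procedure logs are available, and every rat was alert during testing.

Before pooling anything, classify each rat by its state during the first 15 minutes after CNO: freely moving, anesthetized throughout, or briefly anesthetized or unknown. Do this from the logs without viewing outcomes.

Early touch and movement appear to decide the direction of plasticity, with nociceptive synapses strengthening when that input is present and weakening when it is absent. Rats dosed asleep may thus never become hypersensitive. A pooled average would dilute the awake effect, even with anesthesia balanced between vectors.

Within each cohort, class and test time, compute the mean change from baseline in DREADD rats minus that in controls. Combine these estimates within classes, then contrast the freely moving and anesthetized classes, reporting confidence intervals. The freely moving estimate is primary. Expect anesthetized rats to remain near baseline on both days, without analgesia.

Report the third class separately, because the effect of brief anesthesia is unknown. Since dosing practice is confounded with technician, confirm any contrast by randomizing new rats to awake or anesthetized dosing under one handler.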